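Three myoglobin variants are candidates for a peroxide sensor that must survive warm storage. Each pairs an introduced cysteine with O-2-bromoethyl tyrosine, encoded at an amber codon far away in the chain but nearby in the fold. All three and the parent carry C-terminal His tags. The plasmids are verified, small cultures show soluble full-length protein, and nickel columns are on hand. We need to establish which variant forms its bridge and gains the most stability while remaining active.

We will keep the tags and purify on nickel. That route is a concern when the staple uses chloroacetamido-, acrylamido- or vinylsulfonamido-phenylalanine, where it can produce oligomers at otherwise good positions and untagged ion exchange is the safer start. Our variants use O-2-bromoethyl tyrosine, which is less reactive and has worked with His tags. Recloning is unnecessary, and the C-terminal tag will select against chains that stop at the amber codon.

1. Express the variants and parent under matched conditions, supplying the unnatural amino acid to the variants.
2. Lyse in 50 mM sodium phosphate, 300 mM NaCl, 10 mM imidazole, pH 8.0. Clarify, bind to nickel resin, wash with 20 mM imidazole and elute with 250 mM imidazole in the same buffer.
3. Exchange thoroughly into 50 mM potassium phosphate, pH 7.0, because leftover imidazole can bind the heme and distort assays.
4. Run reducing SDS-PAGE with the parent in an adjacent lane. A bridge spanning a long stretch of chain should increase mobility. Divide the faster band's intensity by the summed intensities of the faster, parent-like and any dimeric bands to estimate the bridged fraction.
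5. Measure intact masses. Bridge formation releases hydrogen bromide, a loss of about 81 Da. If conversion is partial, incubate overnight at mildly alkaline pH, return to the assay buffer and measure again.
6. Check that each sample is monomeric on Superdex 75, and collect the monomer peak.
7. Record thermal unfolding by circular dichroism at equal protein concentrations, using independent preparations. Subtract the tagged parent's midpoint from each variant's midpoint.
8. Compare heme content by the ratio of Soret to 280 nm absorbance, and assay peroxidase activity before and after warm storage.

We will advance the most stable bridged variant that still meets the sensor's activity requirement. A fully formed bridge alone will not qualify a candidate.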